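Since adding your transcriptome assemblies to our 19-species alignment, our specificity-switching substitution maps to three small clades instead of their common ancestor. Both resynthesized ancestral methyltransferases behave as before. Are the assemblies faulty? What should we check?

Probably not. My best bet is that the extra species have exposed repeated evolution that the 19-species sample hid. If your original species mostly carried the derived residue, one origin was the simplest explanation, and adding intervening lineages with the old residue can make three origins more likely. The unchanged assays support what those proteins do, but they can't establish when the substitution happened.

The main alternative is that some new sequences are paralogs, which is easy with methyltransferases because a transcriptome can miss a weakly expressed ortholog. Build a gene tree including related family members and compare it with the species tree, then replace any paralogs or model the duplication. Next, inspect the alignment around the site, realigning without fragments if it is gappy. To test the assemblies themselves, map the reads back to the few transcripts that drive the change. Good coverage and consistent bases across the codon are reassuring, whereas abrupt coverage changes or near identity to another sample suggest chimeras or contamination. Confirm doubtful ones by RT-PCR and Sanger sequencing.

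The quickest way to find those influential sequences is to drop each new lineage in turn and watch the posterior at the common ancestor. Several clean orthologs independently supporting the old residue make a strong case, while dependence on one sequence tells you where to look. Repeat under the species topology and a second substitution model, since one origin followed by reversals may fit nearly as well. Different codons in the three clades would add some support for separate origins.

If the pattern holds, check that your resynthesized common ancestor matches the updated reconstruction, and assay it with each residue. Also test two or three new proteins carrying the old residue. If they have the old specificity, you may have parallel functional switches. If they have the new one, other substitutions probably caused the original shift. Should the node remain ambiguous, report both histories.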